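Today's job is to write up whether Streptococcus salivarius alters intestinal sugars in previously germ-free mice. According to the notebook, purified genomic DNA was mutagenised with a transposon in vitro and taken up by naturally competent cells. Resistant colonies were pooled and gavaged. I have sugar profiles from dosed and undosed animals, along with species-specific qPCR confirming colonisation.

Before naming the species responsible, I should think about how the transposon got in. Had it arrived by mating, I would look for E. coli in both the dose and the mice, because an auxotrophic donor can outlast selection and alter gut chemistry while remaining invisible to a streptococcal assay. Here the cells took up naked DNA, so there was never a donor to carry over. The ordinary analysis stands. I will estimate the group difference for each sugar, correct for multiple testing and attribute the changes to S. salivarius colonisation.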